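A physiologist would naturally assume that an attached pipette gives the best-controlled view of calcium moving along a cell. Yet loading a light-sensitive calcium cage this way can slow the spread and make it falsely lopsided, probably because incoming cage mops up calcium. The means of controlling a specimen can reshape its response, and repetition only makes the wrong value more precise.

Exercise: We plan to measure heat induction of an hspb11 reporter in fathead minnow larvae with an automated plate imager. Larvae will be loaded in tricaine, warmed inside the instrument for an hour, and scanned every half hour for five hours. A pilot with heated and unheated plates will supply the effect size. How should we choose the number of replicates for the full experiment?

Solution: First ask whether the pilot measures the intended effect, given that the means of control operates throughout. The anesthetic stands where the pipette stood, and the quieted muscle where the buffered cell did. If induction needs contraction, the effect will approach zero, and the calculation will demand enormous numbers or persuade us to abandon a useful reporter.

In zebrafish embryos, tricaine during the heating hour abolishes hspb11 reporter induction, apparently because mild heat acts through muscle activity. We can only suspect this in minnows, so enlarge the pilot to four groups of 20–30, heated or unheated, with or without tricaine. Calculate fold induction within each anesthetic condition. A block should give a ratio near one with the drug and a higher one without.

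Base the replicate number on the difference and variability in the unanesthetized pair. House those larvae in wells that allow movement, and immobilize them only for a single scan, initially 4–5 hours after warming.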